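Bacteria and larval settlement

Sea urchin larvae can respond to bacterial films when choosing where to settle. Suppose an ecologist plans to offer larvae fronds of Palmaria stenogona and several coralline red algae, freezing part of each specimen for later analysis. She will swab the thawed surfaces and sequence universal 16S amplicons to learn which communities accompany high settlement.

Universal primers copy chloroplast genes along with bacterial ones. In frozen P. stenogona, as in the kelp Saccharina japonica, swabs and homogenates return proportionally more host reads than washes, presumably because they rupture more algal cells.

To prepare a wash, shake 1.5–5 g of frond in phosphate-buffered saline with 1% of the biofilm remover BFR Peroxyvir (two hours, 25 °C, 180 rpm). Sediment the debris (300 × g, 15 minutes), then collect bacteria from the supernatant (10,000 × g, 10 minutes, 4 °C). Extract with GeneJET Genomic. Kelp is better started on QIAamp Fast DNA Stool, whose scant yields sequence well. Washing recovers less DNA, making a sequenced reagent blank essential.

The benefit varies with the host: Ulva lactuca gives no clear reduction relative to homogenizing. Each coralline therefore needs triplicate swabs and washes, extracted with one kit, checked by PCR undiluted and at tenfold and hundredfold dilution, and sequenced. The ecologist should wash her Palmaria, and wash the corallines too if their chloroplast share falls while bacterial reads remain sufficient.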